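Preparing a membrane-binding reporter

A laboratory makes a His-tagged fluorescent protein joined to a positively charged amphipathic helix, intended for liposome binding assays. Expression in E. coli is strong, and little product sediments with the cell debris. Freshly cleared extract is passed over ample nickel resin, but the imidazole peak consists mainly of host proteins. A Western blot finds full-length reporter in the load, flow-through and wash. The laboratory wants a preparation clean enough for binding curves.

Solubility does not guarantee capture. Cationic fusions may hide their tags, form soluble aggregates or cling to host proteins, although the cause is unproven. Faster loading or a later polishing column leaves this loss unaddressed. The decisive step is to treat the whole lysate with N-lauroylsarcosine (sarkosyl) before clarification.

1. Lyse in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors.
2. Add one volume of 2% sarkosyl in that buffer to nine volumes of lysate.
3. Mix gently at room temperature for 15–18 hours.
4. Centrifuge at 15,000 × g for 45 minutes at 4°C, and filter at 0.45 µm and then 0.22 µm.
5. Load, wash with Tris and salt buffer, and elute with a linear gradient into that buffer containing 500 mM imidazole and 0.2% sarkosyl.
6. Dialyze into detergent-free buffer.

Purity can roughly double while the protein remains folded. Because few scaffolds have been examined, process an untreated portion too, comparing unbound target and yield (total eluted protein multiplied by fractional purity). Check aggregation and fluorescence per mole before measuring binding.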